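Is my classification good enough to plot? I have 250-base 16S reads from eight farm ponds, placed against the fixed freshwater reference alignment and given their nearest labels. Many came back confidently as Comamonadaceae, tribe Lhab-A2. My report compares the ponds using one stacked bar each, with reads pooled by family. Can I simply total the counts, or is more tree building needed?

You are pooling by family, so go ahead with the labels you have. Realigning references with all neighbouring genera and testing different sequence lengths becomes worthwhile when you need to separate close genera, where a few misaligned bases can change the name. Lhab-A2, for instance, appears to cover both *Limnohabitans* and relatives of *Polaromonas*. Both are Comamonadaceae, however, and land in the same segment of your bar. Sum the reads for each family, divide by the pond's total, and cite the database version.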